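A hasty reader would say that trimming a DNA replication origin has strengthened it, because the assay signal is higher. But the assay reads one point on a peak of newly made DNA, and a deletion can pull that point toward the summit.

Likewise, a treatment can seem to rescue slow-growing cells in fruit fly wing tissue. For unknown reasons these cells cover more area in females, so a treated sample with extra females looks improved without any treatment effect.

In both, a change in what gets sampled passes for a change in the thing studied.

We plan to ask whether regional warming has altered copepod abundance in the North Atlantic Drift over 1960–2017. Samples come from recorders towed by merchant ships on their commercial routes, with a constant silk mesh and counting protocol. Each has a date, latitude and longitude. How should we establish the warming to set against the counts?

Here someone else chooses the observation points, and can move them. Whenever coverage moves, a trend leans toward the values of whatever is newly included.

| Origin | Fly | Ocean |
|---|---|---|
| Assay position | Sex ratio | Ship positions |
| Slope of the peak | Sex difference | Spatial temperature gradient |
| False strengthening | False rescue | False temperature trend |

Routes edging into colder water would hide warming, and we might credit copepod changes to heat that the samples never met. Unlike larvae, past voyages cannot be selected afresh, so we must audit them.

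In this province, sampled locations cool while the region warms, even after adjustment for latitude and month. Route shifts are the probable cause. From one gridded temperature product, extract both the sampled cells and months, weighted like the counts, and the complete regional grid. Fit temperature against month, centred latitude and year in each, and compare the year slopes and their intervals. If they disagree, refit using consistently sampled cells, and report the copepod trend as applying to the sampled locations.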